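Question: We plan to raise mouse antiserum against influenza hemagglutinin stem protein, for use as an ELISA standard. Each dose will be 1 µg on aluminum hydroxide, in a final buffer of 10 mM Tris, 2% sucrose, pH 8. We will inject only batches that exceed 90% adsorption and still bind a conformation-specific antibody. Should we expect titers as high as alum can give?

Best answer: Most people would ask whether the protein unfolds on the particles, but your antibody check covers that. What I notice is that both release tests describe the starting material, while you want the product of a long process. An early sign can be perfect although a later requirement goes unmet. Stem cells being turned into midbrain progenitors can display early markers almost everywhere while few acquire EN1, a marker of fuller midbrain identity.

Adsorption is your early marker, and it promises too much. Expect lower titers than you could get, and so fewer plates per bleed.

The particular trouble, which no binding figure would reveal, is that your ionic strength is only about 5 mM. This antigen immunizes better with near-physiological salt at similar adsorption, possibly because the particles aggregate, though the evidence comes from one mouse strain. Use 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, as final concentrations. Repeat both release tests, and let serum IgG decide between any recipes you compare.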